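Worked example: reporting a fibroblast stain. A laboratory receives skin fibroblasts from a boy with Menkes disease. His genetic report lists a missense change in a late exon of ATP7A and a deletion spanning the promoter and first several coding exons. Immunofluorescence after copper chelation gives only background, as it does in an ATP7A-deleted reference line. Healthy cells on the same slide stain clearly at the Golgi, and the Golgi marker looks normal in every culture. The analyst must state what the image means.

Report the result as loss of ATP7A protein, consistent with the deletion. Blank staining can mislead when a missense line makes normal transcript, because protein that fails to gather in the Golgi may be too thinly spread to see. Such a line needs a Western blot before anyone calls it degraded. This boy's only copy of the gene, however, lacks its promoter and early coding exons, so normal transcript cannot be made and the downstream missense change is immaterial. The controls worked, and the ordinary reading of the image stands.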